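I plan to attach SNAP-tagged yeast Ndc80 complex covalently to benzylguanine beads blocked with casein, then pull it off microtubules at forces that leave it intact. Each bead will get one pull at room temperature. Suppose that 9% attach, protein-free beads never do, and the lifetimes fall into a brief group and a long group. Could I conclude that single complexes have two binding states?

Most people would worry about the beads themselves gripping microtubules, but your protein-free result would answer that. I'm more concerned by the assumption that a coated solid acquires molecules by just one route. Weak, unplanned contacts supply another. Beads bearing lead-capturing DNA, for instance, retain lead in dilute buffer even with the wrong sequence.

Your casein may similarly hold uncoupled Ndc80. In actin assays, beads can bind only once, probably because adsorbed protein comes away under load. I suspect, without knowing, that this could swell your 9% and supply your brief "state".

So you couldn't conclude that yet. Incubate the whole tagged complex with blocked beads lacking benzylguanine, and wash and test them identically. Offer every bead many chances to bind, counting it as active only after at least two loaded events, which the controls should almost never achieve. Then see whether both lifetime groups persist on repeating beads that always release in one step.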